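When soil exhales less of its carbon, has decay slowed? Not necessarily. Added sugar can reduce soil-derived carbon dioxide while ammonium production climbs, possibly because microbes burn the sugar but keep digesting organic matter for nitrogen. Ecologists therefore do well to measure both flows. An intervention can change the relationship between a process and its customary measure.

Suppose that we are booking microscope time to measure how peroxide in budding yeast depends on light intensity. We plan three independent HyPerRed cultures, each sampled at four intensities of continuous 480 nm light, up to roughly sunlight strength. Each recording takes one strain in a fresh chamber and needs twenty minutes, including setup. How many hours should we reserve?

Twelve recordings suggest four hours, but that assumes the measure behaves the same at every dose. When an intervention acts on the measure itself, the resulting bias survives any amount of replication. Like sugar lowering carbon dioxide release, blue light lowers red fluorescence, in this case through established bleaching. Four hours could buy reproducible traces that wrongly suggest light removes peroxide. Unlike the ecologist, who needs a second product of the process, we need a twin probe that ignores it.

That twin is the C199S variant. Under strong continuous blue light, HyPerRed holds steady for a couple of minutes and then fades, more rapidly as intensity increases, even though peroxide is building. The response is visible only as a smaller loss than the twin's. Scale each cell to its pre-illumination value, then divide sensor values by the C199S average at the same moment and intensity. Because fading depends on intensity, one reference recording cannot serve all four. Match the twelve sensor recordings with twelve identically timed C199S recordings, and reserve eight hours.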